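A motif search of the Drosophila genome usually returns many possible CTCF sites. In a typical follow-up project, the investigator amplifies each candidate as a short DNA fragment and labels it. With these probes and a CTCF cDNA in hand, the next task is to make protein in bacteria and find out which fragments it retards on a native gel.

A shifted band arises when protein holds a probe during electrophoresis, so the result depends on the construct as well as the DNA. Although the eleven zinc fingers recognise the motif, on their own they can miss sites that complete Drosophila CTCF binds. Express the entire coding sequence as a GST fusion, which E. coli can produce in active form, and confirm that it is intact at about 120 kDa. Call a candidate negative only if it stays unshifted across a titration of this protein that shifts a known site. A negative obtained with the fingers alone is inconclusive.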